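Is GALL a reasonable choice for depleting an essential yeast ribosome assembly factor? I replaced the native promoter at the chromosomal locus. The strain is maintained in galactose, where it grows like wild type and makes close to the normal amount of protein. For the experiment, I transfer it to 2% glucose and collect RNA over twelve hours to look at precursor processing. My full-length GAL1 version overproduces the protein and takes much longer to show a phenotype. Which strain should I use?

Use the GALL strain, and run a western blot across the glucose time course so that you can match each RNA sample to the amount of factor remaining. Existing protein has to be degraded or diluted after transcription stops, so starting near the native level gets you to depletion sooner. That readily explains the delay in your GAL1 strain.

GALL does cause trouble when it must stay silent in raffinose. There it is leakier than GAL1 despite its lower induced output, probably because the truncation removes a Gal4 site needed for complete inhibition by Gal80. Your off condition is glucose, which brings in Mig1 repression, so that problem does not arise and there is no need for a promoter comparison.

Take a sample before the transfer, and dilute with fresh glucose medium as needed to keep growth exponential. Put a wild-type strain through the same shift, because changing the carbon source itself affects ribosome synthesis. Give most weight to the earliest processing defects, before slow growth adds secondary effects.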